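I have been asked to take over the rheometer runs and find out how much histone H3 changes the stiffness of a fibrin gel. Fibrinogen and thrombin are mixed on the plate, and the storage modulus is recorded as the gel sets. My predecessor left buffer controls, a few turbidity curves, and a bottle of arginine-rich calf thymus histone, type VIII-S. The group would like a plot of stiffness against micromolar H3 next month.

Before planning the runs, I need to know what the horizontal axis would mean. "Arginine-rich" tells me about amino acids, and it fits H4 as well as H3. Core histones also come through purification together. This bottle probably holds mostly H4 and H2 variants, so I cannot even call it H3-enriched. If H3 were a tenth of its mass, my axis would be ten times too high, and any stiffening might come from the remaining nine tenths.

My most important decision is therefore to buy recombinant H3 for the requested plot. The old bottle can only tell us what core histones do together.

If we want that answer too, I will dose by weight and write "mixed core histones" and the lot number on every record. A series reaching 100 mg/L is a reasonable start, since that range gives measurable effects in fibrin.

Next I will have a tryptic digest analyzed by LC-MS/MS, with variants pooled into families and each shared peptide counted once. A weak H3 signal will not make me assume the digestion failed. Still, trypsin chops H3 into short pieces that are easy to miss, so I will also run a 15% SDS-PAGE gel beside purified histones.

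Only with measured mass fractions will I quote individual molarities. For each histone, I will multiply its fraction by the total mg/L and divide by its mass in kDa to get µM. The masses are 15.3 for H3, 11.3 for H4, and about 14 for H2A or H2B.

Could the old turbidity curves spare me this work? They could not, because this fraction can thicken or thin fibers, and its effect on turbidity varies too. I will make my own gels with and without it, and get electron micrographs before claiming thicker fibers.

My expected ranking rests on a single laboratory's evidence. If our lot measures differently, I will use our values.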